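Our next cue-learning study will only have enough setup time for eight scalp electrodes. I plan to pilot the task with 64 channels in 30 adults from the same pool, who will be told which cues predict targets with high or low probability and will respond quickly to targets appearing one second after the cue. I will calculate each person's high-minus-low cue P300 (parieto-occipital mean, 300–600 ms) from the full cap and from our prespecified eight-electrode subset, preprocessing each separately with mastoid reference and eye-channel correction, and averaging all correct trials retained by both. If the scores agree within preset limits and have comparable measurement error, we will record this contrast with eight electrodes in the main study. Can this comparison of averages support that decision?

So each score is the voltage over the back of the head relative to the mastoids, differenced between cues. What could change when the other electrodes go? An average reference would shift, and ICA would lose much of its power, but you're using mastoids and eye channels and processing each version separately. Neither step borrows from the full cap.

Could something besides the P300 produce the difference? The target arrives 400 ms after your window closes, so responses to it come too late. Anticipatory activity could start earlier, but that affects what you call the contrast with either montage. If the subset weights that activity differently, or misses the peak in some people, your agreement limits will test whether it matters.

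Now, could the agreement be too easy? The two scores share electrodes and trials, so they share noise, and two poor measures could match closely. But those are the very signals you'd record with eight electrodes, and you're also comparing measurement error, which would expose any precision lost by averaging fewer sites.

Keeping only trials retained by both makes me pause, since the full cap may reject some that the subset would keep. Still, those trials would have passed screening on every channel that feeds the eight-electrode score. An artifact large enough to fail there is visible without the other sites, and matching trials lets you attribute disagreement to the montage.

What could be there and vanish in an average? Trial-by-trial learning could, and your pilot participants are told the probabilities. That would matter if you were validating learning curves or single-trial estimates. But what you propose to record is this same mean contrast, in the same pool, so averages are the right thing to compare. Telling people the probabilities also means the contrast needn't be diluted by early trials spent discovering them.

Yes, the comparison can support that decision. Run the pilot as planned, and use eight electrodes if it meets your criteria.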